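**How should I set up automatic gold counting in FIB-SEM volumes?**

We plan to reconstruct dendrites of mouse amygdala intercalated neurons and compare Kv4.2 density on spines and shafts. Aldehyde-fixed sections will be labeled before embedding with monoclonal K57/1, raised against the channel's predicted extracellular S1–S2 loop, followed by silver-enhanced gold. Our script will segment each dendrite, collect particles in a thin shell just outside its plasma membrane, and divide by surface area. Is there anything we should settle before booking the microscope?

**Best answer**

Change where the script looks. In aldehyde-fixed intercalated neurons of mice and rats, K57/1 gold lines the cytoplasmic side of the membrane, despite the antibody's immunogen. An outer shell would miss most of a dendrite's real label. In tightly packed neuropil, it could also collect particles belonging to the neighboring cell.

I would proceed as follows.

1. Fix wild-type and Kv4.2 knockout tissue with 4% formaldehyde, 0.05% glutaraldehyde and 15% of a saturated picric acid solution. Freeze-thaw the sections so that antibodies can get inside.
2. Label both genotypes with K57/1 at 2.5 μg/ml. On parallel sections, use an antibody against the intracellular C-terminus, residues 454–469, at 1.6 μg/ml.
3. Since this is a new preparation, image a small pilot first. Give the script an inner and an outer shell of equal width, keep their totals separate, and check its assignments by eye.
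4. Look for two things: the inner labeling should vanish in the knockout, and its distribution should match the C-terminal antibody's. Expect gold along extrasynaptic membranes of somata, dendrites and spines.
5. Confirm the side with SDS-digested freeze-fracture replicas, which have different weaknesses from pre-embedding labeling. Fix that tissue with 1% formaldehyde and the same amount of picric acid, and examine both faces. K57/1 labels the protoplasmic face in these cells.
6. Set the counting rule before running the full volumes, and apply it equally to spines and shafts.

The reason for this sidedness is unresolved. A knockout shows that the signal depends on Kv4.2 without identifying the bound epitope, so it gives you no grounds for redrawing the channel's topology.

Once both conditions in step 4 are met, accept the gold as specific and calculate density as inner-shell particles divided by membrane area.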